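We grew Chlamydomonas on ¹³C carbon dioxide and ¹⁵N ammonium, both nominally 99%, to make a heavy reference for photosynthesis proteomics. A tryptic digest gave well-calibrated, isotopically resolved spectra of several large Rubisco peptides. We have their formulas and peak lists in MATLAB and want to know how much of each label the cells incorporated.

The usual approach, editing the abundances in isotopicdist, can misplace nearly fully labeled peptide peaks by over 5 ppm, exceeding the instrument's error. Each residual ¹²C lowers the mass by 1.0033548 Da and each ¹⁴N by 0.9970349 Da. Their 6.3 mDa difference is about 3 ppm at 2 kDa, so separating the enrichments requires matching within 1 ppm. Calculate centroids directly with emass instead. Evidence on the error's size is thin, so check that a 100% simulation gives the unlabeled monoisotopic mass plus those shifts for every carbon and nitrogen.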